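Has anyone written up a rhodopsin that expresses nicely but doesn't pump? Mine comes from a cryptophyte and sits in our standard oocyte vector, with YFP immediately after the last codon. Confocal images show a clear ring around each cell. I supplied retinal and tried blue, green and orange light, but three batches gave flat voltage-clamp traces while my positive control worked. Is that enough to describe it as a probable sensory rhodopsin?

Make two more constructs before calling it a nonpump. One should be untagged, ending at the native C terminus. The other should have an N-terminal targeting leader and the Kir2.1 Golgi trafficking signal separating the rhodopsin from its tag.

Your ring shows location only. Directly attached YFP can eliminate a functional pump's current, and swapping it for a little epitope may do the same. You need the second construct because untagged protein can also look dead through poor surface delivery.

For that one, join rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten Coccomyxa rhodopsin residues, your protein minus any predicted targeting peptide, the trafficking signal, eYFP and the Kir2.1 ER export signal, in that order. Record both new versions, your present fusion and the positive control in matched oocyte batches.

Plenty of rhodopsins work as direct fusions, and this recipe derives from essentially one protein, so rescue is not assured. Should nothing respond, try an independent assay without a tag. Your present traces leave the function undetermined.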